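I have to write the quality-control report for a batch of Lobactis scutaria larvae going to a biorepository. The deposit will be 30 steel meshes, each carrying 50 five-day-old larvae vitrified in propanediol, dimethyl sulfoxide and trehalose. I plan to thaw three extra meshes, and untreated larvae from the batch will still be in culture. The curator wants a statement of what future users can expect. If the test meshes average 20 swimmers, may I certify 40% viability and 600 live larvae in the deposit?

Measure the volume of your test swimmers against the untreated larvae before certifying anything. With this species and treatment, swimmers look and move normally but typically have only a third to a half of the normal volume. A certificate promising 600 live larvae would imply that each is a separate, intact survivor, which the count cannot show.

1. Thaw the test meshes while you still have controls of matching age, and score them 24 hours later. Include only directional swimmers of normal shape. Leave out pieces that lie still, spin or look irregular.

2. Image both groups with a stage micrometer in shallow wells, keeping the meniscus flat.

3. Fit an ellipse to each body and treat it as an oblate spheroid, V = (4/3)πb²c, where b is half the long axis and c is half the short axis.

4. Put both volume histograms in the report, with their medians and the ratio of thawed to untreated.

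5. Divide swimmers by larvae loaded and name the figure exactly that way. Do not scale it by the volume ratio, which does not tell you how many larvae survived.

The curator may ask why the swimmers are so small. Most likely the larvae crack and the pieces keep swimming, so several swimmers may share one source. It is also possible that each larva shrinks or sheds injured tissue and remains a single individual. Your wording does not depend on the answer, because swimmer yield and relative volume are accurate in either case. Should the repository need to know about double counting, vitrify some larvae individually, recover them in separate wells and look for wells with more than one swimmer at 24 hours.

On your supposed figures, certify "1,500 larvae loaded; 0.40 swimmers recovered per larva loaded at 24 hours on test meshes", followed by the measured median volume as a percentage of controls.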